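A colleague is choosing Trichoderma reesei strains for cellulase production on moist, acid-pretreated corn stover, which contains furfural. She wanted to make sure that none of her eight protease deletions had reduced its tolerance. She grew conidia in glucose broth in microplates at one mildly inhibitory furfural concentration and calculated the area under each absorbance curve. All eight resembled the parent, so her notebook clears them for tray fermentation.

The clearance is premature. Trays require days of hyphal spread over a solid, whereas her wells mainly report early submerged growth. In Neurospora, a deletion can pass a liquid test yet grow substantially worse than wild type on furfural agar. The evidence is narrow and may not carry over to Trichoderma, so she should compare both formats herself.

She should first titrate the parent separately in broth and on agar to find a moderate and a severe dose, holding the carbon source constant. Next, she should spot all eight strains and the parent equally, in three independent replicates with untreated controls, and follow colony radii for several days after recovery. The useful score is the fraction of extension rate a mutant retains under furfural, divided by the fraction the parent retains.

She should also repeat the wells at both doses, replace curve area with separate lag and endpoint scores, and count germinated conidia. Any repeatable disadvantage beyond parental variation, in either format, warrants complementation. Strains that pass should then be checked on the stover itself.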